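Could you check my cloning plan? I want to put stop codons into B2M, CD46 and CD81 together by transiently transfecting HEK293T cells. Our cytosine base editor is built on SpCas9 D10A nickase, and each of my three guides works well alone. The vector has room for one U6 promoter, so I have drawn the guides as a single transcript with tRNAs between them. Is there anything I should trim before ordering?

Keep the tRNAs. They can be needless baggage with engineered, nuclease-dead Cas12j-8 editors, which work in HEK293T cells from spacers separated only by direct repeats. Your editor is built on SpCas9, however, and its sgRNAs need to be released from a shared transcript to work reliably. Cellular RNase P and RNase Z do that by cutting at the ends of each tRNA. Order the cassette as drawn, after checking for internal runs of four or more Ts, and compare editing at each gene with that from its single guide.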